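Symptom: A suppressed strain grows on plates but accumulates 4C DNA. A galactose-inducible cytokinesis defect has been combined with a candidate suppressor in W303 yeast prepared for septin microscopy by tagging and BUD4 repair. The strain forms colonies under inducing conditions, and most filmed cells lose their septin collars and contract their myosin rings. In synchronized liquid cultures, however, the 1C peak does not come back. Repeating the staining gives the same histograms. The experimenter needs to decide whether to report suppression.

Likely cause: All the readouts may be correct. Rings can constrict while septation or separation still fails, and colonies can form over days without timely division. The repair may be responsible for the remaining defect. With excess Dma2, TEM1-Q79L supports clearance and growth regardless of the allele, but division by cytometry requires W303's native Bud4 truncation.

Remedy: Make BUD4 a variable. Simply pairing the existing movies with cytometry from unrepaired cells would suggest a complete rescue that the filmed cells never achieved.

1. Construct repaired and native versions of four genotypes: control, defect, suppressor, and defect with suppressor. Keep the actual frameshift allele, because a full deletion can relieve the septin block unaided.

2. Match the septin and myosin tags across the set, for example Shs1-mCherry with Myo1-GFP.

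3. Test all eight by spotting and cytometry. Start galactose 30 minutes ahead of G1 release and follow cells into their second cycle. Read renewed 1C as division and 4C as another replication without separation.

4. Image all repaired strains at intervals of about two minutes. Image at least the native defect and suppressed strains as well.

5. Sort collars into split, cleared and persistent classes, since rescue need not produce two rings. Tally constriction separately; it ordinarily follows splitting by four to five minutes. Use rebudding to exclude mitotic arrest.

6. Verify the unsuppressed defect with each allele. Interpret the four outcomes within each background before comparing them.

Reporting: If 1C returns only in native cells, state that completed division depends on the truncation and list the steps rescued after repair. If it returns in neither, report partial suppression in both.

Cautions: Examine uninduced cultures, because intact BUD4 can impair strains such as those with Dma2 tethered to spindle pole bodies. Rescue by Cdc14 tethered there does tolerate intact BUD4, so check each suppressor. The effect is unexplained, and evidence covers only W303 with weakened mitotic exit signaling.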